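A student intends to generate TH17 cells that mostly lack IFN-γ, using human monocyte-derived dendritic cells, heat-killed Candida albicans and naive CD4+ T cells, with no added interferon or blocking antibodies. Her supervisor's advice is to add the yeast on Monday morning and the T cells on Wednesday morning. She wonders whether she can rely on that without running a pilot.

What does the wait achieve?

Priming for 48 h leaves roughly 20% of IL-17+ cells making IFN-γ. After just 3 h, most make it, because active TGF-β is in short supply.

Can she skip the pilot?

Yes. The effect is established for exactly these cells and this stimulus.

What should the experiment itself contain?

Alongside the main cultures, it needs a 3 h control, whose co-production she should challenge with 20 ng/ml active TGF-β1 before ascribing it to Candida. She should proceed with 48 h and report that duration.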